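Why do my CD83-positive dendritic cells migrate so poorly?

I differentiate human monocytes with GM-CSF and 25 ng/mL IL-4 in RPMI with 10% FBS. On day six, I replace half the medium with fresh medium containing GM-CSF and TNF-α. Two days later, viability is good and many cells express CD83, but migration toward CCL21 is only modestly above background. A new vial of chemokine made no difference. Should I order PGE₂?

Best answer: Try removing the leftover IL-4 first. Your half change could leave around 12 ng/mL, less whatever has been consumed, and just 1 ng/mL lowers CCR7 during TNF-α maturation. IL-4 also favors cells that display CD83 while lacking CCR7 and CD25, which would explain your encouraging stain.

On day six, harvest everything, including suspended cells, and centrifuge. Discard the supernatant and wash two or three times with a full tube of cytokine-free RPMI. Replate for 48 hours in RPMI with 10% FBS, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. Don't swap in IL-13, which suppresses CCR7 too.

This advice rests on limited in vitro work, so test it beside your current method using the same donor. Add CCR7 and CD25 to your panel; roughly half the washed cells may carry both. Give each preparation its own no-chemokine wells and subtract those counts, since IL-4 can increase background movement.

Whether washing matches adding PGE₂ is not established, but do it before deciding that TNF-α is too weak.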